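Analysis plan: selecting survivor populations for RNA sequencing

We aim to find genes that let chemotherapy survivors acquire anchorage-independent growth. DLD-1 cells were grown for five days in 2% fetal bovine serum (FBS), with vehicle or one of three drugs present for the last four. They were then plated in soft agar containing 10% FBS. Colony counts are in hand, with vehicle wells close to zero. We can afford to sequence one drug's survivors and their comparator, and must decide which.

Selection will wait for full-serum controls. Several days in low serum can nearly abolish colony formation in a competent line, even when the agar contains 10% FBS. Ranking against our present vehicle wells could therefore send us looking for genes behind an ability the parental cells already had. Evidence for this effect is limited, so we will check it in DLD-1.

1. We will repeat vehicle and drug arms in both 2% and 10% FBS, holding serum constant from seeding.
2. All arms will be harvested identically into 10% FBS, retaining large cells, and plated in triplicate at equal viable numbers.
3. At day 14, we will divide colonies by viable cells plated and subtract vehicle from treated efficiency within each serum level. Fold changes are too unstable near zero for ranking.

Growth in the 10% vehicle arm, with little from viable 2% vehicle cells, will indicate a suppressed baseline. If neither grows, we will check viability, gel, and line competence.

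Drugs that increase efficiency at both levels will receive sequencing priority. If survivors exceed only the 2% control, we will reframe the project around growth after low-serum culture, which the drug may merely preserve or restore.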